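Sonication is meant to break bacteria open, giving an extract that makes protein in a tube. Pushing the energy well beyond its optimum gives a less active extract, possibly by freeing interfering nucleic acids and debris. In general, a treatment needed to obtain a product can diminish it when overdone.

Worked case.

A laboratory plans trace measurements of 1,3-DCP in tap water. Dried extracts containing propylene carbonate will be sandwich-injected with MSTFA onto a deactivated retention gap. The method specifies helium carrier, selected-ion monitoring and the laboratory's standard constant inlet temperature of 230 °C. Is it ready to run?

Inlet heat corresponds to sonication energy: some is essential, but this generous dose has not been compared with a smaller one. It lies about 100 degrees above the boiling point of MSTFA, which probably departs before silylation ends. Detection limits may suffer, and traces may be missed.

One check is needed first, especially as reports from different laboratories conflict. Response can peak near 100 °C, where the reagent should linger. Prepare a reference by heating equal volumes of standard and MSTFA at 70 °C for an hour in an unpierced vial. Compare co-injections at 70, 100, 130 and 230 °C against it, four at each, correcting for the amount injected. Choose on yield and precision. Since even the best may fall short of half, add labelled 1,3-DCP before extraction and calibrate by the same injection.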